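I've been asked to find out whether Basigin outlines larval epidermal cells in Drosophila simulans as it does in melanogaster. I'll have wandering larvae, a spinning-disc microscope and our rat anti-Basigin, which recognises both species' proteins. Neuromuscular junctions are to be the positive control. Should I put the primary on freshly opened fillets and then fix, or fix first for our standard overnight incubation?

Most people would worry about species cross-reactivity, but the antibody recognises both proteins. What concerns me is treating a target before asking something to bind it. Signal depends on exposed sites, and even excellent affinity does little for an obstructed one. Streptavidin binds poorly to biotin held level with a nanoparticle's dense polymer coat, probably because the surrounding chains get in the way.

Fixation could be my obstruction. In melanogaster it leaves epidermal Basigin undetectable while neurons and junctions still stain, although masking is an unproven explanation. If simulans behaves alike, my control would pass and I'd report a species difference that doesn't exist.

So I'll label live, with 15 minutes of primary at room temperature, diluted 1:100 in detergent-free saline. Three PBS rinses and 18 minutes in 4% paraformaldehyde follow. Later buffers get 0.3% Tween-20 as a starting point, and no Triton. Since I'm extrapolating across species, I'll include fixed-first and no-primary fillets at identical settings, and use live-labeled melanogaster epidermis as my positive control instead of the junctions.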